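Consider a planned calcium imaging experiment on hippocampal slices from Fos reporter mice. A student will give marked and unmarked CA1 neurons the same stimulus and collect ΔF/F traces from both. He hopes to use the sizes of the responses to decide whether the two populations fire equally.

1. Would equal responses demonstrate equal firing?

No. After induction, in room-temperature slices from young Fos-GFP mice loaded with Cal-590 dextran, marked cells have smaller peaks for a given spike count. Equal signals could thus conceal extra spikes. The cause is unresolved, as is whether this happens with GCaMP in vivo.

2. What should he measure first?

He needs each population's signal per spike under his own conditions. In several mice, he should patch and image neighbours, eliciting 1, 3, 5, 7 and 9 spikes with 4-ms pulses at 50 Hz. He then compares per-spike peaks and integrals, and spike recovery at experimental noise.

3. How does that determine his report?

A precise match permits one scale for that preparation and time after induction. Given a mismatch, he can try firing ratio = R/g. Both terms are marked-to-unmarked ratios of integrated ΔF/F, R per second and g per spike. This estimate is tentative, resting on rough linearity and constant g. Lacking calibration or electrical spike counts, he should describe fluorescence alone.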